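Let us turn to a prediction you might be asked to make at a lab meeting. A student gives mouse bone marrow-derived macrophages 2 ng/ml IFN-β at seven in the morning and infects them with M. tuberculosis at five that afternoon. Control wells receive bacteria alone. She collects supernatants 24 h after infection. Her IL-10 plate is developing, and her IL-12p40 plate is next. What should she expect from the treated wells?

Look at the clock: these cells had interferon for ten hours before they saw a bacterium. She should expect more IL-10 and also more p40, with a smaller increase in TNF-α.

You may have reasoned that interferon induces IL-10 and IL-10 inhibits IL-12. That predicts the right direction for leads of zero to two hours, and simultaneous addition removes around two thirds of the p40. With eight to twelve hours, the direction reverses. Perhaps early exposure primes the cells, but that mechanism is unproven, and the reversal itself rests on little evidence. Here is how she can check it.

First, she staggers interferon additions at twelve, eight, four, two and zero hours, then infects everything together and harvests everything together. She keeps any washout consistent, or she will confound priming with continued exposure.

Second, at every lead she divides the treated concentration by that of matched, untreated infected wells. Below one means suppression, and above one means enhancement. Independent experiments give her the effect size and the crossing point.

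Third, she measures IL-10, TNF-α and IL-1β alongside p40. Suppression of IL-1β should fade by twelve hours without reversing. Her zero-hour wells must show reduced p40 before she claims that timing flipped the response.

Fourth, she tests each schedule with and without IL-10 signaling. She compares proportional changes, since losing IL-10 lifts the baseline.

Fifth, she treats endogenous interferon as a separate question. Without added IFN-γ, cells lacking the type I receptor make less p40, TNF-α and IL-10, and more IL-1β. You could not get that by reversing the simultaneous-addition result.

Finally, she limits her claim. Bioactive IL-12p70 stays very low after pretreatment, and robust production needs IFN-γ plus loss of type I interferon or IL-10 signaling. Another dose, stimulus or cell type needs another timing series, and none of this shows protection in a mouse.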